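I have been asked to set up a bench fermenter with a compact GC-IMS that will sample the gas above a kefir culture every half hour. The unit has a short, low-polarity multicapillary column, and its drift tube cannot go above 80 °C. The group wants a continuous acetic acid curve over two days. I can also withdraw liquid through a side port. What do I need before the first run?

Most people would inject acetic acid and track whatever appears at its coordinates. I could end up plotting aroma that way. On one headspace setup with a 5%-phenyl column, ethyl acetate and diacetyl together pass for three acid peaks, while the acid in kefir can go unseen at hundreds of mg/L. Labs get differing results, and mine is another instrument, so I need my own check.

I'll run the three compounds individually, then assay liquid from a pilot fermentation. If peaks appear in one sample but not in similar samples with at least as much acid, I'll provisionally reassign only those matching my aroma standards.

I'll also compare a withdrawn sample with a portion spiked to twice its assayed acid, at equal pH. A peak that doesn't rise cannot serve for the curve. One that rises could still be shared.

Heating to about 120 °C to move diacetyl is beyond this unit, so if either compound overlaps, I'll try a polar column and repeat the standards. Until I have both separation and an acid response in kefir, I'll draw the curve from side-port assays.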